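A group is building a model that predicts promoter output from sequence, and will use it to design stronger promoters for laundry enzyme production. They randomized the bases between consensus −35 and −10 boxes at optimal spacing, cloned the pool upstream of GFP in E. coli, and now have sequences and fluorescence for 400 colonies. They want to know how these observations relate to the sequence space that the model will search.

Only survivors become data, so observed frequency = input frequency × variant survival / mean survival. If intense transcription kills, even with weak translation, most variants can vanish. The model then learns a false ceiling from clones rich in dampening motifs.

Controls supply the unknowns. Clone matched, replicated promoterless and suboptimally spaced libraries. Library colonies divided by control colonies estimates mean survival. Sequence dozens from each, taking promoterless frequencies as the input. Low yield with shifted composition indicates selection. Reweighting cannot restore variants with zero survival, so check this system-dependent loss before training.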